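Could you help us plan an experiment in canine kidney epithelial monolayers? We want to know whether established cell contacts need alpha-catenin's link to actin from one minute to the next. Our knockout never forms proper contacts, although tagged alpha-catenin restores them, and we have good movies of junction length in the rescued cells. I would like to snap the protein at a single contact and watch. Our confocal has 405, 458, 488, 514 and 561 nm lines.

Build alpha-catenin as two chains held together by AsLOV2-Zdk2, using the V416L variant. The pair carries around 10 pN for minutes in darkness, and this variant's slow rebinding keeps it open between light pulses. A PhoCl insert looks more secure, but pulling may not make it release quickly, even at damaging violet intensities.

Pick an insertion-tolerant site between the cadherin-facing and actin-binding ends. Attach mCherry–AsLOV2 after the first fragment and Zdk2–YPet before the second. Experience with this approach covers only talin and desmoplakin, so establish that your knockout is rescued in the dark, and only with both chains. Prolonged loads around 20 pN could defeat the pair.

Watch with your 514 and 561 nm lines, since 488 nm triggers release. Pulse one contact repeatedly at 458 nm, starting around 3 mW/cm² with four scan iterations. Track color separation and junction length against baseline, and give a light-insensitive AsLOV2 control the same exposure.

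If the contact barely changes, try closer pulses, another split site and external stretch before concluding that the link is unnecessary.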